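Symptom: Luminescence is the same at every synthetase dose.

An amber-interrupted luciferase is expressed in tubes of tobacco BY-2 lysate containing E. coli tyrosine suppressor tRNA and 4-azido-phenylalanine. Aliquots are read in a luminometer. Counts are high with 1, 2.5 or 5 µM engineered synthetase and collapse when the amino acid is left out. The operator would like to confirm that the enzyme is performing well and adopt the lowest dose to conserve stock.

Possible cause: The light may not depend on your enzyme. BY-2 lysate can support suppression with this azide and tRNA by itself, apparently because its own synthetases join the two. This route also needs the amino acid, so a spoiled stock could give exactly these readings. Do not assume that the enzyme is in excess.

Remedy:

1. Extend the dose series to zero, keeping the azide and tRNA in the tube. This is the deciding control. Alongside it, run replicates of the full mixture, an azide-free mixture, a no-template blank and luciferase without the amber codon. Start from 5 mM azide and 25–75 nM PCR-generated tRNA template.

2. Make sure the synthetase is purified. Carrying it over in lysate that is still expressing it can cost nearly all the yield, probably through competition for the expression machinery.

3. Take the blank off all counts. Call the full mixture C, the zero dose H and the uninterrupted luciferase R. Overall suppression is C/R, the lysate alone delivers H/R, and adding enzyme gains (C − H)/R. The routes draw on common tRNA and ribosomes, so do not read the gain as a rate or as your enzyme's share of the product.

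4. Accept the stock only when C repeatedly beats H. A tie leaves it either inactive or hidden by the host. If both are near R, cut the azide or tRNA and redo the series from zero.

5. Try another substrate the enzyme accepts, such as O-propargyl-tyrosine, again omitting substrate and enzyme separately.

6. Confirm incorporation by mass spectrometry or click labeling. Neither reveals which enzyme did the loading.

Limits: Host charging is an inference from sparse fluorescence data, so recheck each lysate, tRNA and analogue. If H sits at background, the amino acid omission test is enough. If you simply need modified protein, host charging may be harmless, provided the azide appears only at the intended position.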